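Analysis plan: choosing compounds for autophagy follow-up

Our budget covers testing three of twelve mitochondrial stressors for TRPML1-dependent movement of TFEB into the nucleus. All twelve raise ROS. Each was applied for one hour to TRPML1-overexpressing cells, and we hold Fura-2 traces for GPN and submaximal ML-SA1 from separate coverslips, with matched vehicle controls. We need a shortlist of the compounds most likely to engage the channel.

These traces arise from different processes: GPN roughly reveals how much Ca²⁺ is stored, while ML-SA1 peaks reflect release speed against clearance. Prolonged oxidation can make TRPML1 leak while boosting its gating enough to outweigh the loss, even when overexpressed. Rejecting compounds that reduce GPN responses could therefore discard our best candidates.

We will normalize each baseline-corrected peak to vehicle and prioritize compounds with GPN below one and ML-SA1 above one, which suggests tonic activation. Compounds lowering both remain unresolved. Endolysosomal patch clamp will verify the shortlist before TFEB work begins.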